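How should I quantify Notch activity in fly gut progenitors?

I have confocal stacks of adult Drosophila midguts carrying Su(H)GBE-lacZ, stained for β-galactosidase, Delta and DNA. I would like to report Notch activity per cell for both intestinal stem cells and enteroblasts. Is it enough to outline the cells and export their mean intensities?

Best answer: You will need new stains using E(spl)mβ-lacZ. Stem cells have low but real Notch activity that Su(H)GBE-lacZ leaves at background, so your exported stem cell values would mostly be noise. The mβ reporter generally gives a faint signal in stem cells and a much stronger one in enteroblasts. Distinguish the two by Delta, which marks the stem cells, and subtract the median of matching reporter-free cells from each cell's mean. Then confirm that adult-restricted Notch RNAi abolishes the faint signal, which shows that it depends on Notch.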